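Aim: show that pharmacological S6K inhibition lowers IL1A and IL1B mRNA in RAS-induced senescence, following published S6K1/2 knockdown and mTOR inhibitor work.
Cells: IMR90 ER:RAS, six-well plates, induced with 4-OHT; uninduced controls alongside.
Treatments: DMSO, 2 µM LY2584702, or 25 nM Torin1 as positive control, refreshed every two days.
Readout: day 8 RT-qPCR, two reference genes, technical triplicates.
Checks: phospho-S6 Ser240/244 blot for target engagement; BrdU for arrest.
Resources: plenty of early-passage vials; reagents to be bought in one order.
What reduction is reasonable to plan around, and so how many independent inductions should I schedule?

Knockdown removes both S6 kinases, and mTOR inhibition also acts through 4EBP1, so neither gives a safe effect size for LY2584702. The drug could leave some S6K2 activity and will leave the other mTOR outputs running. Torin1 could therefore work, phospho-S6 could fall and the cells could arrest, while a real but smaller drop in IL1A and IL1B goes unresolved in the customary three experiments. These transcripts rise steeply and reinforce their own expression, so their levels can vary considerably between inductions. Technical triplicates do nothing to average that out.

Other explanations for a misleading result are reasonably covered. Ser240/244 is the appropriate site because RAS-driven RSK can maintain Ser235/236 phosphorylation. BrdU will show whether lower cytokine expression reflects escape from arrest, and two reference genes give some protection against a shifting denominator. Refreshing the drug every two days limits loss of exposure.

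A reduction of about one third is a sensible planning assumption, though it is not a prediction. That is roughly 0.6 cycles. If the drug-minus-DMSO difference has a standard deviation of 0.5 cycles across inductions, also an assumption, a two-sided paired test at the 5% level needs about eight inductions for 80% power per transcript. A halving would need about five, while a 20% reduction would need around twenty. With plentiful vials and a single order, buying for the optimistic case saves little and risks an inconclusive result.

Schedule eight independent inductions, each from a separate thaw, started on a different day and containing every condition, and order enough reagent for ten to cover culture losses. Analyse the paired ΔCt differences with induction as the unit, and report confidence intervals so that a smaller effect is not mistaken for none.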